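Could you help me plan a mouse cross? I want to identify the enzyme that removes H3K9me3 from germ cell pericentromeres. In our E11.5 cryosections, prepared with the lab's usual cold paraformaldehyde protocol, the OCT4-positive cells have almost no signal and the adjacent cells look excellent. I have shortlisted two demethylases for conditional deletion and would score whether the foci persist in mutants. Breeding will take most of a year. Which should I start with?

Hold both crosses until you know that removal happens. Germ cells of this age generally retain H3K9me3 with some reduction, yet can look empty after ordinary fixation. Your excellent somatic staining would look the same either way.

First, wash spare wild-type cryosections in PBS and fix them again on the slide for 30 minutes at 37 °C. Using 4% paraformaldehyde is sensible. Rinse, block and stain as before, alongside a slide post-fixed for just ten minutes at room temperature. Resist lightening the fixation or turning to antigen retrieval, because extra fixation is what preserves this signal.

Next, dissociate fresh gonads and make drying-down spreads in 1% paraformaldehyde and 0.15% Triton X-100 at pH 9.2. These are more consistent than sections, for which the evidence is thin. Compare germ cell and somatic mean intensities at matched settings, across nuclei and within DAPI-dense foci.

If foci appear, there is no wholesale removal for a knockout to prevent. Pursue any remaining reduction only if spreads confirm it, and score mutants with both preparations.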